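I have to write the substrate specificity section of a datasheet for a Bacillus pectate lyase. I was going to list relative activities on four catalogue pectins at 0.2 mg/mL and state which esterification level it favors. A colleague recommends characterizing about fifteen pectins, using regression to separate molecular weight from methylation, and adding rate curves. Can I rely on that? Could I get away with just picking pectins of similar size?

Use the regression and curves together, as their agreement is a sound basis for the claim. Without them, you may print a size effect as a methylation preference, or advertise a preference that disappears at a customer's higher concentration. Matching sizes might be enough, but I wouldn't count on it, and galacturonic acid content would still vary.

Your Bacillus enzyme may show either effect or neither. Start by assaying polygalacturonic acid and one methylated pectin, both intact and sonicated, at 0.1 and 2 mg/mL. Verify that sonication lowered size without changing methylation.

Then assay the panel, leaving out rhamnogalacturonans, at 0.5 mg/mL in 50 mM Tris, pH 8.0, with 1 mM calcium chloride. Fit activity to standardized molecular weight, methylation, its square, galacturonic acid and acetylation. Check that size and methylation are not closely correlated, and refit with each product omitted. Run curves from 0.01 to 2 mg/mL on large pectins near 0, 55 and 80% methylation, quoting only Vmax/Km where they fail to saturate.

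If both analyses agree, print the preference and its concentration range. Otherwise, print product names, concentrations and rates.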